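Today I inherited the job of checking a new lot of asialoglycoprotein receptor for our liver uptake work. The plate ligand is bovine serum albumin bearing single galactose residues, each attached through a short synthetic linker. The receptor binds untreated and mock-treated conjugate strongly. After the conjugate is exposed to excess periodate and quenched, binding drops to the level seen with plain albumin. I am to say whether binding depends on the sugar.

Could oxidation mislead me here? It can on complex glycans, where resistant inner residues survive and may become easier for a lectin to reach, sometimes raising binding. But this conjugate carries only single galactoses. Each has vicinal diols open to attack, and there is no sugar beneath it to uncover. The oxidized conjugate is therefore a suitable negative control. Mock treatment preserved the signal, and oxidation brought it down to the albumin baseline. I will make the ordinary comparison and report that this lot binds in a galactose-dependent manner.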